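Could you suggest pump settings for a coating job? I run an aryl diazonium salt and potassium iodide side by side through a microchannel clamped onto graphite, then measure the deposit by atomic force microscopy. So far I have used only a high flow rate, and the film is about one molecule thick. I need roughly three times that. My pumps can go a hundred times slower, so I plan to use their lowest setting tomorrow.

Aim for an intermediate flow, because your lowest setting may also leave a monolayer. The reaction that makes aryl radicals releases iodine, which apparently accumulates in slow streams and destroys them.

Divide channel volume by combined flow to get residence time, and start near 0.2 seconds. That figure comes from limited evidence in one geometry, so also try faster and slower flows for equal durations, measuring at the same channel position. Keep whichever gives the thickest film, then lengthen the run. Reaching 3 nm may take a couple of hours.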